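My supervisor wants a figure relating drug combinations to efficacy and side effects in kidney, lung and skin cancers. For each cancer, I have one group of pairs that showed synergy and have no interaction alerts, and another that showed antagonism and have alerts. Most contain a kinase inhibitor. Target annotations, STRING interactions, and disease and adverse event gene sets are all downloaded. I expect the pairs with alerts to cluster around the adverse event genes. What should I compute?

Be prepared for the opposite picture. Raw shortest-path separation usually places the synergistic, alert-free pairs nearer to adverse event genes and nearer to disease genes. Nearness therefore cannot serve as your risk axis. Larger or better-connected target sets might be responsible, but that hasn't been established. You can probe it using irrelevant gene sets and size- and degree-matched random targets, without counting on the order to flip.

Base the figure on a random walk with restart, followed by enrichment.

First, build the graph from STRING links above 400. For each combination, the union of its targets forms the seed set.

Second, give the seeds equal shares of a starting vector p₀. With normalized adjacency matrix W, apply p ← 0.5Wp + 0.5p₀ until the values settle.

Third, plot non-seed probabilities from largest to smallest. Cut where the curve lies farthest from the chord connecting its endpoints, and keep the upper portion.

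Fourth, obtain normalized scores from positive-tailed, preranked enrichment for each disease or toxicity set containing 5–500 genes.

Fifth, run rank-sum comparisons one cancer at a time, and display differences in either direction. The likely picture is that synergistic pairs lead on disease enrichment, while alerted pairs lead on general toxicity and liver injury. Give cardiotoxicity and neurotoxicity their own panels, noting any genes shared with the disease sets, because the reversal can persist there.

Should you add a prediction panel, confine both set selection and threshold tuning to training folds. Keep sets with the expected direction and maximize balanced accuracy. Exceeding a threshold earns +1 for disease or −1 for toxicity, and falling below earns the opposite. A positive mean of the two category averages predicts an effective pair. Show specificity for every cancer, since one model can fail badly while the others look acceptable.

In the legend, explain that synergy and alert status are confounded, and that the pattern may not extend to other drug classes.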